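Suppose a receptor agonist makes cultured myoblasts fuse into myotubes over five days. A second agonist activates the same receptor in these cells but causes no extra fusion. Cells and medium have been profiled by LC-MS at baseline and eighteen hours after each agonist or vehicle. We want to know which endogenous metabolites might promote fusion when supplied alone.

Let N be a metabolite's cellular amount, P its supply by synthesis and uptake, and c and e its rate constants for consumption and export. Then dN/dt = P − (c + e)N, giving N = P/(c + e) at steady state.

Raising e lowers N while raising the outward flux, Pe/(c + e). Selecting only cellular increases can therefore discard a secreted signal. However, lower P or higher c also lowers N, so we need the medium as evidence.

A microliter of cells exporting into a milliliter dilutes the product about a thousandfold, potentially below the peak picker's threshold. Hence we integrate raw medium signals by mass and retention time without one, rewarding rises and tolerating absences.

Next, write the active agonist's response as shared effects plus effects of its own. The second agonist estimates the shared term, which can be large yet insufficient for fusion. Using ANOVA and Tukey's test, we therefore rank first anything, up or down, that separates the active agonist from two similar controls.

This shows what is possible, and experimental support is sparse. Test the exact molecules across doses for fusion and viability.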